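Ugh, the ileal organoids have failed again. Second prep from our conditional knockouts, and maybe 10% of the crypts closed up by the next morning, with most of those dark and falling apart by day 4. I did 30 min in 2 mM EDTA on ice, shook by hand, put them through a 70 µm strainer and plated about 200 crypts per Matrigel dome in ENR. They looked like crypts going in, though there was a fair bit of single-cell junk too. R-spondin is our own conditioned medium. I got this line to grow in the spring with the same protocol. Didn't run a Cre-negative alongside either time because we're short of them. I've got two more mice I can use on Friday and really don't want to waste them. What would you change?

My best bet is damaged crypts, because healthy ones seal within hours, while weak R-spondin usually lets them close and then stall. The medium is my second suspect, so cover both on Friday.

Process one mouse at a time and keep everything cold. After EDTA, shake gently into fresh PBS, collect three or four fractions, and choose those with intact crypts and visible Paneth granules. Use BSA-coated plastic and wash twice at 100 to 150 g for three minutes to leave single cells behind. Plate promptly, with 10 µM Y-27632 for the first two days.

Split each prep between your current ENR, fresh ENR with recombinant R-spondin1 at 500 ng/ml (or IntestiCult), and that fresh medium plus 3 µM CHIR99021. Prep any spare wild-type mouse alongside, as it needn't be a littermate. If you can borrow growing organoids, test your medium on them today.

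If everything grows, it was probably handling. Rescue by fresh medium implicates your old batch. If wild type fails throughout, suspect the isolation or Matrigel lot. If only knockouts fail or need CHIR, you may have a phenotype, so compare age, inflammation and deletion with the spring mice, and fix a piece of ileum.

Plate some jejunum as insurance. Your fallback is growing Cre-negative floxed organoids and deleting in culture.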